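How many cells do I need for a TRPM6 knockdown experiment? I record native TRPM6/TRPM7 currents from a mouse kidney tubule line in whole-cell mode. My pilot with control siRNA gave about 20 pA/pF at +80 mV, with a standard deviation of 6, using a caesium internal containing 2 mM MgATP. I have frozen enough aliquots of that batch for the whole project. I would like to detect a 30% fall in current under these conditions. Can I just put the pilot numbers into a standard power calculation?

Yes, you can. Pilot amplitudes mislead with these channels when they are recorded without nucleotide and MgATP is added later on the assumption that TRPM6 makes the current insensitive. That insensitivity was reported for overexpressed heteromers. Native protection is only partial, and in mouse trophoblast stem cells 5 mM leaves roughly 30% of the current.

Your pilot already contained 2 mM MgATP, and you will use the same batch throughout. Whatever inhibition it causes is included in your mean and scatter, so scaling them down would count it twice. Proceed in the normal way.

1. Convert your target to an absolute difference. A 30% fall from 20 pA/pF is 6 pA/pF.
2. For 80% power at a two-sided 5% level, use n ≈ 16 × (SD/difference)². That gives 16 cells per group, or 17 with an exact t-test calculation. Round up further if the pilot was small, since its standard deviation will be uncertain.
3. Allow for failed recordings. If three in four survive to the plateau, schedule about 23 attempts per group.
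4. Spread the work over several independent transfections and confirm the knockdown. Cells from one transfection tend to resemble each other, so add transfections if the pilot varied much between days.
5. Alternate control and knockdown cells, ideally blinded, and keep the aliquot in use on ice.
6. Read outward current at +80 mV after full development, typically around 400 seconds, and divide by capacitance. Apply the same seal and series resistance criteria to both groups.
7. Check for the expected outward rectification. In a few separate cells, confirm that high internal Mg2+ suppresses the current.
8. Compare the groups with transfection as a blocking factor, and report the difference, its confidence interval and your pipette composition.

Use 20 pA/pF and a standard deviation of 6 just as you measured them.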